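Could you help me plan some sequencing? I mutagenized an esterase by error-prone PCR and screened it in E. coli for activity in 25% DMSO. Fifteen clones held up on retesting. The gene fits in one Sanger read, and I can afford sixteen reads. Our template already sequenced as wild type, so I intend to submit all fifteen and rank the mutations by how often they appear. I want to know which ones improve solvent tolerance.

Submit your best twelve, and spend the other four reads on random colonies from the same library before screening. Pick them from plates containing only the plasmid's antibiotic, without looking at activity.

Your ranking assumes that every mutation began rare. However, Sanger can overlook template variants below roughly 15–20%, and a PCR or cloning bottleneck can make one dominant. It would top your ranking even if it did nothing in DMSO, and its carriers would look independent because each gains other errors.

When the reads return, tabulate every change, silent ones included, and merge identical winners. Treat anything also seen in the random colonies as probable background. Among the rest, look first for neighboring or chemically similar substitutions. Absence from four controls does not prove rarity, so a claim of enrichment will need more reads.

Finally, put each candidate, and any shared substitution, separately into a colony-purified, verified parent. Assay them beside that parent in fresh cells. If a candidate fails alone, try it together with the shared substitution.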